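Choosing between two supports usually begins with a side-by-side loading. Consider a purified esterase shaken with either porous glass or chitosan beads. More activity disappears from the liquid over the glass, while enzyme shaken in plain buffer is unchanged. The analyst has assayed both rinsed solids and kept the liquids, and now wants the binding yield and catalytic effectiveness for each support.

The glass has not necessarily bound more. A support in motion can inactivate the enzyme left in solution, and two supports need not do so equally. Stability in plain buffer says nothing about either. Where uptake is low, activity depletion can overstate yield about twofold and understate effectiveness by the same factor. Evidence for that size is narrow, so test each material.

For each support, determine total protein and activity in the feed and in the combined supernatant and washes. Prepare a separate protein blank by shaking each solid in buffer, and check for precipitate, which would inflate uptake. If units per milligram fall by more than replicate error, dissolved enzyme has been inactivated.

Take the protein removed from solution as the mass bound. **Yield is mass bound divided by mass offered. Effectiveness is the solid's measured activity divided by its expected activity**, which is mass bound times the feed's specific activity. Keep assay conditions identical throughout.

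This accounting does not extend to crude extracts, where a support may bind the enzyme selectively.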